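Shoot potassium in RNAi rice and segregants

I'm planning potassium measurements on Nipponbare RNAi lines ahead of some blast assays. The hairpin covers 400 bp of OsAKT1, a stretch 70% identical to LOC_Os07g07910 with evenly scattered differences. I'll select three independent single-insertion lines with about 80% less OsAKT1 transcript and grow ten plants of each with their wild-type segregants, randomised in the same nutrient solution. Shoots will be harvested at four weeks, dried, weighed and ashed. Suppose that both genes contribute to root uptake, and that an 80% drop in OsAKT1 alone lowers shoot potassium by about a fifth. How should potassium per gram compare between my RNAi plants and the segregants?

Your RNAi plants should have about 20% less potassium per gram of dry shoot than their wild-type segregants, with a similar drop in all three lines.

The drop could be larger if the hairpin also silenced LOC_Os07g07910, since that gene contributes to uptake too. However, the hairpin acts through small RNAs of about 21 nucleotides, which need close pairing to direct cleavage. At 70% identity with evenly scattered differences, each would have roughly six mismatches to the homologue, far too many for effective silencing. Cross-silencing would need nearly identical stretches of about 20 bases, and your fragment's pattern of differences rules those out. The homologue should keep working, and its contribution is already allowed for in the one-fifth reduction you expect from lowering OsAKT1 alone.

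Three independent lines make an insertion-site effect an unlikely explanation, and the randomised segregants share each line's background and nutrient supply. If the segregants contain, say, 30 mg of potassium per gram, expect roughly 24 mg in the RNAi plants.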